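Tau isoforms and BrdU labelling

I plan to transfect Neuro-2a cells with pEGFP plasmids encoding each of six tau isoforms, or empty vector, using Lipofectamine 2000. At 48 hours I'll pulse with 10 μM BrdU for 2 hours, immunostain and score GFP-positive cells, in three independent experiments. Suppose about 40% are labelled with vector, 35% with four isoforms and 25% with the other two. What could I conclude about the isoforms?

The first thing I would ask is whether those two plasmids simply deliver more tau. Differences in transfection efficiency largely drop out because you score only GFP-positive cells. Dose per cell could still matter, but the constructs share a promoter and backbone, and their inserts differ by less than 300 bases. Your two groups fall 5 and 15 points below vector, so a roughly proportional dose effect would need about threefold more protein from those two. That is possible, but unlikely to recur consistently with such similar constructs and comparable DNA preparations. Comparing cells within matched GFP intensity ranges would check it from the same images.

The other practical point is that acid denaturation for BrdU staining can quench GFP. Since you are immunostaining anyway, use an anti-GFP antibody or DNase-based unmasking, applied equally throughout. This should not favour any isoform.

If the pattern holds across your three experiments, you can conclude that the isoforms differ in their effect when overexpressed in Neuro-2a cells. Two reduce the fraction synthesising DNA during the pulse by nearly 40% relative to vector, and by about 30% relative to the other four. The drop from 40% to 35% is small, and I would not claim an effect for those four unless it is very consistent. Look at whether the two share a repeat number or amino-terminal insert, which would suggest the region responsible. The result is consistent with reduced proliferation, but you would need DNA-content profiles or cell counts to say where the cycle is delayed or whether growth slows.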